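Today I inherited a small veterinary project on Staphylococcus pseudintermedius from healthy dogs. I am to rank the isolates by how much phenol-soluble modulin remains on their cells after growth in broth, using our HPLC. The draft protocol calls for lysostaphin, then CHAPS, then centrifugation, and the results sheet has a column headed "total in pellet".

I will drop the lysostaphin. In S. aureus, breaking cells first recovers less of these peptides than washing them whole, perhaps because released proteins or lipids carry them into the debris. Instead, I will vortex each intact pellet from 5 ml in 300 µl of 2% CHAPS for 10 minutes, spin, and analyze the supernatant. That column becomes "extractable surface peptide", since neither a wash nor a cleared lysate gives a total. I am extrapolating to this species, so I will also compare washed and lysed halves of one pellet.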